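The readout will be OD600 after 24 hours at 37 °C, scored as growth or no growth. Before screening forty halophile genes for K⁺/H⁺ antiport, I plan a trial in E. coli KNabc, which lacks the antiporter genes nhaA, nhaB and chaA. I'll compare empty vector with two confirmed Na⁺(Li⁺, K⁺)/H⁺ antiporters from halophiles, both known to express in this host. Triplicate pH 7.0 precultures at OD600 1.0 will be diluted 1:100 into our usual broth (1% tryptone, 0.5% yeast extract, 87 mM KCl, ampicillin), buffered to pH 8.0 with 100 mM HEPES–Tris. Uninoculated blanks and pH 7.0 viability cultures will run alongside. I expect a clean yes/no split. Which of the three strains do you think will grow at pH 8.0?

The two antiporter strains ought to have a reasonable chance, since both proteins express in this host and can exchange potassium for protons. So the split really depends on the empty vector failing, and I'm trying to see what would stop it.

Losing nhaA, nhaB and chaA makes KNabc very sensitive to sodium, especially as the pH rises. But this broth has no added sodium, and HEPES–Tris avoids the sodium you would introduce by adjusting with NaOH. Tryptone and yeast extract will contribute some, probably several to around fifteen millimolar. That could slow the control at pH 8.0, but I wouldn't rely on it to prevent growth.

Would the potassium do it? Losing ChaA removes one route for potassium export, but 87 mM is the concentration in the usual permissive broth, and it is well below what the cytoplasm normally holds. It isn't much of a challenge. That leaves alkalinity, and pH 8.0 is only slightly above the normal internal pH of about 7.6. The cells need little inward proton transport to cope, and they retain other systems, including MdfA. Uncharged Tris could add stress at the higher pH, although failure from that or from trace sodium wouldn't specifically report potassium transport. Both of your positive controls export sodium too, so even a clean split could be misleading.

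Then there's the readout. You start at an OD600 of about 0.01, so reaching 0.3 takes only five doublings. Even a control doubling every four hours would get there within 24 hours, and a real advantage for the antiporter strains could disappear into the same "growth" score. The blanks and pH 7.0 cultures establish sterility and viability, but neither makes the test condition selective.

So I expect all three to grow, with the empty vector possibly slower or less dense. Before screening the forty genes, I'd turn this trial into a KCl titration at pH 8.0, from 87 mM up to roughly 600 mM, with osmotically matched sorbitol cultures to check that any failure depends on potassium. Then screen only at a concentration where the empty vector fails and both known antiporters still support growth.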